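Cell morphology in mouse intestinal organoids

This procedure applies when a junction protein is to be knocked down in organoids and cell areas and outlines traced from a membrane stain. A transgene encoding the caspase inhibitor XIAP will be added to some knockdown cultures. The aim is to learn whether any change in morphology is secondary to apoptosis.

A quick comparison with ordinary controls would assign every remaining difference to the knockdown, including any that the inhibitor introduced. In adult Drosophila intestinal stem cells, one line expressing the related inhibitor DIAP1 enlarges cells by itself, and larger cells there are more convoluted with or without it. This is not established for XIAP in organoids, so check before treating it as neutral.

1. Include XIAP-only cultures from the outset, with the same construct and expression system. They show what the inhibitor contributes.
2. Grow, induce and image them alongside ordinary controls of equal age. An increased proportion of large cells means that the baseline has shifted.
3. Compare knockdown plus XIAP with XIAP alone. If both are equally enlarged, record the result as inconclusive, because the inhibitor might have replaced the knockdown's enlargement with its own.
4. For outlines, consider comparing cells close in size, so that a size shift is less easily mistaken for a shape change. Report all cells too, since a subset can omit real defects.
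5. Accept persistence when the phenotype goes beyond that of the XIAP-only cultures.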